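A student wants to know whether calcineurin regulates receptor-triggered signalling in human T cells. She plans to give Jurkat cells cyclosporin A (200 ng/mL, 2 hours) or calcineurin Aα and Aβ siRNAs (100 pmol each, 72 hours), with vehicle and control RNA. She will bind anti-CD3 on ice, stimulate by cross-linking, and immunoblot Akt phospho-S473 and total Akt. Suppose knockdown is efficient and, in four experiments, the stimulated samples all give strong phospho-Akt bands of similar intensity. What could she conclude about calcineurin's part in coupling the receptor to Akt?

The obvious reading is that calcineurin is unnecessary for coupling the receptor to Akt, since neither inhibition nor efficient depletion weakened the band. That requires the band to depend on receptor stimulation.

Being transformed would not by itself disqualify Jurkat cells, but they have a defect in this very pathway. They lack PTEN and are deficient in SHIP1, the phosphatases that remove PIP3. Akt is therefore recruited to the membrane and heavily phosphorylated on S473 even at rest. Cross-linking often adds little, so a substantial loss of receptor input could leave all the stimulated bands looking alike. Four repeats would reproduce the same masking.

She should run unstimulated lanes for every treatment, which will probably already show strong phospho-Akt. She should then use rested primary human T cells or PTEN-restored Jurkat cells, confirm clear induction, and compare its size across treatments.

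As it stands, the result shows only that Jurkat cells maintain high Akt phosphorylation despite these treatments. Whether calcineurin helps couple the receptor to Akt remains unanswered.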